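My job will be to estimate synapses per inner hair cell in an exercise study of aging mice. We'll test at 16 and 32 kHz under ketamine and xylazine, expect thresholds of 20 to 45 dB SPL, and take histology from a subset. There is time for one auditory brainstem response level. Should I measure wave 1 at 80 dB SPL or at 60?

I'm really choosing how hard to push the system. Pushing hard is tempting, because it gives big signals and evens out unwanted differences in sensitivity. But a big signal can draw on sources I don't care about, and partial damage may show more clearly under a lighter push.

At 80 I'd be less troubled by outer hair cells, yet I might be hearing from stretches of cochlea far from where we count. Fiber loss might also hurt responses to softer sounds more. Neither explanation is established, but poorer estimates could cost us a modest effect of exercise.

Reasoning alone won't tell me where the balance falls. What is known for broad loss in mice is that amplitude at 60 predicts counts better than amplitude at 80, by about half a synapse of error, despite uneven hair cell function. Growth slopes don't improve on it, and the best envelope following response only about ties it.

So I'll start at 60. I'll confirm that wave 1 is measurable in our worst ears, add averages before raising the level, and calibrate against the histology subset.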